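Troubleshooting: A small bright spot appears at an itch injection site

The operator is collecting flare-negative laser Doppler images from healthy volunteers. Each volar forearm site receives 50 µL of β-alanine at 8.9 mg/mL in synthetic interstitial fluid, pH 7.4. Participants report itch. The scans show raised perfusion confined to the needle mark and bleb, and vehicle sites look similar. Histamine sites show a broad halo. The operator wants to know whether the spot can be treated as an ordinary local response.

Yes, the ordinary reading is right. A spot that stays at the bleb and resembles the vehicle response is a local reaction to injection.

Injecting a non-histaminergic substance does cause trouble when it recruits mechano-insensitive C-fibres, which generate widespread flare. This happens with cowhage extract and chloroquine, even though both cause little vasodilation on spicules, probably because injection reaches deeper endings. Here the syringe contains β-alanine at the appropriate injection strength. It acts mainly on mechanosensitive fibres and gives itch without widespread flare by either route, so neither the agent nor the delivery needs changing.

Complete the session in the normal way.

1. Continue using a fresh site for every injection, with gaps of at least 10 minutes, and retain the vehicle and histamine controls.

2. Acquire a baseline image and images at 1.5 and 3.5 minutes. With the scanner 30 cm away, a window of roughly 4.5 × 4.8 cm is sufficient.

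3. Record itch and pain on separate 0–10 scales at 10-second intervals until 6 minutes have passed.

4. Work out the area of the spot as the number of pixels above baseline noise times the area of a pixel. Enter the higher of the two post-injection values.

5. Compare that value with a working threshold of about 1 cm², checked against your controls. A confined response that just crosses the line is not automatically a flare.

6. Accept confined responses with itch as flare-negative. Set a trial aside for review if perfusion spreads well beyond the bleb or the highest itch rating is less than 1.

The evidence for this dose and threshold is fairly slim, which is why your own controls and the routine pilot matter. Run a new pilot if you later increase the concentration, change the agent or route, leave the forearm or work on diseased skin.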